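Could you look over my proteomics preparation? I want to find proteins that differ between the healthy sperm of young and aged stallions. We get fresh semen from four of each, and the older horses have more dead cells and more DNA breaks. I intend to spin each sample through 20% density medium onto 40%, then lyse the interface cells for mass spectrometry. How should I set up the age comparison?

Change the cells you lyse, or your age effect may just reflect cell death. On 40% iodixanol, dead and fragmented sperm float alongside healthy ones. You need a 30% layer (1.163 g/ml), in which most damaged cells sink.

Combine equal volumes of extended semen and 60% iodixanol. Put 2 ml over 2 ml of 40%, cover with 2 ml of 20%, and spin for 20 minutes at 1,000 × g. Harvest the 20%/30% boundary. Few horses underpin this cutoff, so verify viability and DNA integrity in both age groups before comparing proteins.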